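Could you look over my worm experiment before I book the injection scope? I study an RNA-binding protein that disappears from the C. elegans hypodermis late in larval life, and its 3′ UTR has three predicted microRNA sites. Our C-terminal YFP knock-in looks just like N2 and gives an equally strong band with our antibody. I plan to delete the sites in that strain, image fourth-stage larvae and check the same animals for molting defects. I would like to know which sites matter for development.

The animals you plan to score would all overproduce a YFP fusion whose activity you have not measured. Their appearance shows that it suffices for normal development, and the band shows abundance. It could still be weak enough that an excess leaves molting intact. Evidence for this comes from one protein with one tag, so I cannot give you odds, but you can test yours.

Above all, inject N2 as well, making identical edits and keeping both parents as controls. The sites are too close to YFP to separate by crossing later.

Delete each site precisely, then combine the deletions to uncover redundancy. Leave the remaining UTR intact, since it may contain elements needed for full expression.

Before settling on scoring conditions, grow a pilot at 15°C, 20°C and 25°C, as severity can vary with temperature.

Get expression from the YFP lines. Image the same hypodermal cell type at the same stage, subtract background, and divide each mutant's signal by the tagged parent's. Use RT-qPCR to see whether each edit shifts mRNA comparably with and without YFP.

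Get your developmental answer from the untagged lines. Score the tagged ones beside them, grading molts as normal, mildly defective or severely defective. Comparable derepression with milder defects under YFP suggests interference. Also assay a direct target of your protein in both parents. If it represses that target, a higher level in the knock-in suggests lost activity.

For any site that seems unnecessary, remove a parallel repressor and compare the combination with the repressor mutant alone. Carry a rescuing array in case of lethality, and score progeny that have lost it.

Finally, do not clear YFP because your worst genotype looks equally sick in both backgrounds. Masking seems greatest near the threshold for a defect. If a moderate allele matches, you can phenotype the knock-in, and either way it remains useful for imaging.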